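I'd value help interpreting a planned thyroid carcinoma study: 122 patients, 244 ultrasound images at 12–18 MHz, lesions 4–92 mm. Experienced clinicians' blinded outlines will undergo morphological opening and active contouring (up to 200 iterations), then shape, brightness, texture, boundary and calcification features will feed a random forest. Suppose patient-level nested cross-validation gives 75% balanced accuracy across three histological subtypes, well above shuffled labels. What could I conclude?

Let's start with what the number measures. With three subtypes, chance balanced accuracy is about 33%, and we have 75%. Splitting by patient keeps each person's images together, and nesting keeps tuning away from the test patients, provided feature selection also happens inside the folds.

Next we should ask whether the refined outlines still enclose the tumour. Opening trims thin projections, and an active contour can drift across a weak margin or settle on a bright calcification. Suppose the edge moves inward by a rough 0.3 mm. We lose about 28% of the area of a 4 mm lesion, but only 6% of a 20 mm one. To change our interpretation, many contours would have to move far enough to measure mostly different tissue. That is unlikely when they start from expert outlines, and 200 iterations is only a ceiling. The algorithm also never sees the histology, so modest errors would tend to blur subtype differences. Overlaying the original and refined outlines would reveal any runaway cases.

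Then we have the wide size range. Large lesions may be imaged at lower frequency and greater depth, which changes texture, and the largest may overrun the field of view. If subtype tracks size, the forest could borrow some accuracy from this. But to explain 75%, size and settings would have to separate all three subtypes well, and thyroid carcinoma subtypes overlap widely in size. A size-and-settings baseline would measure what is probably a partial contribution.

So we can conclude that these ultrasound features carry real information about histological subtype, with average per-subtype sensitivity of about 75% in patients like these. Contour refinement is unlikely to overturn that. The result is internal validation among known carcinomas, so it does not yet establish performance at other centres, discrimination from benign nodules, or an ability to replace histology.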